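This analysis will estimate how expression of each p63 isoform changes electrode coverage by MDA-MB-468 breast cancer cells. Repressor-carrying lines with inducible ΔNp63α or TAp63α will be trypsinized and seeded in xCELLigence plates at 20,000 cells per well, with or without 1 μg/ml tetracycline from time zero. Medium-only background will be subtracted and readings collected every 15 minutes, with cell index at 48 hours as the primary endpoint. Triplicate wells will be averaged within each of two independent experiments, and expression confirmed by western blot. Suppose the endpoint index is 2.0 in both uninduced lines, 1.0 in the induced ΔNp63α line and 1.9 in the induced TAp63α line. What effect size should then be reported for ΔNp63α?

Induced wells differ from their controls by tetracycline as well as p63, so the drug could in principle lower impedance itself. However, 1 μg/ml is a routine, generally well-tolerated dose, and the TAp63α line receives the same amount while falling only 5%. A large drug effect would require TAp63α to offset it almost exactly, which is unlikely. Even assigning that whole 5% to tetracycline leaves a ΔNp63α reduction of about 47%.

The ΔNp63α effect will therefore be reported as a 50% reduction in 48-hour cell index (1.0 unit) relative to uninduced cells, with both experiments' values shown. This represents reduced effective electrode coverage, combining cell number, spreading and attachment.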